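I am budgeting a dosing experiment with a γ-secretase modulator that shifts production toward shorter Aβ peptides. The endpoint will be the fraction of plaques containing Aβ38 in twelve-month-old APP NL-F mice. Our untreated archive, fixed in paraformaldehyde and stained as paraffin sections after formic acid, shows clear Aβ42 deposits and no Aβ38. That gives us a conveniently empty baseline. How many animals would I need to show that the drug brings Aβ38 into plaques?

You cannot base a sample size on that zero yet. NL-F plaques can appear Aβ38-negative after paraformaldehyde and formic acid even when the peptide is there. Good Aβ42 staining offers no reassurance, because it is largely spared.

Re-establish the baseline in a few untreated, age-matched animals. Flush with saline, halve each brain, and immediately fix one side in paraformaldehyde and the other in Bouin's fluid for a day. Bouin's contains 15 parts saturated aqueous picric acid, 5 parts 37% formaldehyde and 1 part glacial acetic acid. Never let picric acid dry out, as it becomes explosive. Davidson's fluid is an alternative in NL-G-F mice but is unverified in your line.

Give paraffin sections from both sides four minutes in 98% formic acid, co-stain Aβ38 and Aβ42, and keep exposures constant. If Aβ38 appears on the Bouin's side, your question becomes whether the drug increases an existing deposit.

There is no established correction factor for the archive. Take the baseline and between-animal variation from Bouin's tissue, adding animals as needed, and calculate group sizes from those. Fix both vehicle and drug groups in Bouin's.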